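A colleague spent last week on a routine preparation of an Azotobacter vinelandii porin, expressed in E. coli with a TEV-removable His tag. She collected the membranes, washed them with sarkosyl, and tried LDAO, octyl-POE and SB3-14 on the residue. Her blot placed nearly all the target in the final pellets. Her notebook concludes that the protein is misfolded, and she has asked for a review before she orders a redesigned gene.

All three detergents were tested on material that had already been through sarkosyl. That exposure can make a porin expressed in E. coli resist a detergent that would release it from untreated membranes. Her three failures may thus have a single cause in the preparation, and they do not justify a verdict on folding. This would hold even if the procedure worked perfectly in Azotobacter.

The missing control matters more than any new gene. She should take fresh total membranes and extract small aliquots with and without the wash, using 1% SB3-14 and 5% Elugent. Equivalent loads of every soluble and insoluble fraction, including the sarkosyl supernatant, belong on one blot. Better release by the same detergent from unwashed material would implicate the wash. She should also try TEV in both detergents, since SB3-14 can abolish its activity.

If direct Elugent extraction looks best, I recommend these starting conditions.

1. Homogenise total membranes in 20 mM Tris-HCl pH 8.0, 150 mM NaCl and 5% (v/v) Elugent with EDTA-free protease inhibitors, and rotate overnight at 4 °C.
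2. Centrifuge for one hour at 100,000 × g.
3. Dilute the supernatant fourfold and circulate it over nickel resin overnight at 4 °C.
4. Wash with 30 mM imidazole and elute with 250 mM, both in buffer containing 0.25% Elugent.
5. Digest overnight at room temperature with His-tagged TEV while dialysing to 10 mM imidazole, then collect what flows through nickel.
6. Gel-filter into a defined detergent such as 0.45% (w/v) C8E4.

The columns take over the job of removing inner membrane proteins. She can then judge folding from oligomeric state and from the mobility of unheated versus boiled samples.

My suspicion rests on limited evidence, and the mechanism is unknown. Sarkosyl suits many porins, so her own blot should decide whether it goes.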